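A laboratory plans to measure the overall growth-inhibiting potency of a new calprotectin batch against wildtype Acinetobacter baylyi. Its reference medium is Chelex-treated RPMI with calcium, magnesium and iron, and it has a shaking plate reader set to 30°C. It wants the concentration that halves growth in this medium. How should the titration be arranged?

A sparse medium can leave cells short of several things at once, so poor growth may be blamed on the wrong one. Calprotectin withholds both manganese and zinc, and manganese starvation can conceal a zinc-uptake mutant's disadvantage. Mutant comparisons therefore call for 25 µM manganese without zinc, and a pilot, since findings are mixed.

This question, however, concerns total inhibition. Manganese starvation may well occur, but it belongs to the potency being measured.

Use the reference medium unchanged. Mix four parts with one part calprotectin in calcium-containing buffer, covering 0–400 µg/mL. At 10–12 hours, express growth relative to wells without protein, and report the half-inhibitory concentration if the fit converges.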